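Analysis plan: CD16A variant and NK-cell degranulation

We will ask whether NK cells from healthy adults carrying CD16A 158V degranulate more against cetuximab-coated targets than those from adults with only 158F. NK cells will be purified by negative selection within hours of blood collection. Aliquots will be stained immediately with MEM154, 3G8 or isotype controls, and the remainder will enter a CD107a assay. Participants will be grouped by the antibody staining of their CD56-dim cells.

Group assignment will follow the conventional flow cytometric reading. That reading would be unsafe for NK-92 cells given CD16A on a plasmid, where V and F both yield faint MEM154 signals and the variant must be read from sequence. Our typing aliquots contain freshly drawn, unstimulated primary NK cells, on which this reagent can separate donor genotypes clearly, so the concern does not apply.

We will gate on viable CD3-negative, CD56-dim singlets and record median fluorescence for each antibody and its control, using titrated reagents and constant settings. Strong 3G8 staining will confirm ample surface CD16. Participants with distinct MEM154 staining will be classed as V carriers, and those with strong 3G8 but little or no MEM154 staining as F/F. Technically poor stains will be repeated, and groups will be fixed before anyone examines the functional data.

The outcome will be the percentage of CD107a-positive NK cells with cetuximab minus the percentage without it. We will compare this between the groups as assigned by staining, reporting the difference with its 95% confidence interval.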